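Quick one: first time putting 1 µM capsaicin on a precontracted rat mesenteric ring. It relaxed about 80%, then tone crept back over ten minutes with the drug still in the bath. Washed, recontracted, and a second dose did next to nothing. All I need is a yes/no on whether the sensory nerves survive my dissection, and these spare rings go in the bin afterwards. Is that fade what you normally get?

Yes, that fade is normal, and your sensory nerves survived the dissection. Capsaicin activates TRPV1 on the nerve endings and releases CGRP, which relaxes the artery. Tone then returns, even with the drug present, as the endings desensitise and their releasable peptide runs down. The near absence of a second response is just what you'd expect after 1 µM, and it argues against a direct action on the smooth muscle, which is mainly a concern at around 10 µM and above.

You don't need any further controls for a yes/no, so bin the rings and keep dissecting the same way. Keep doing this check on spare rings, or at the very end of an experiment, because the nerves won't recover usefully that day. Capsaicin also sticks to chambers and tubing, so rinse with ethanol, if your chamber tolerates it, and then plenty of water to avoid desensitising the next ring.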